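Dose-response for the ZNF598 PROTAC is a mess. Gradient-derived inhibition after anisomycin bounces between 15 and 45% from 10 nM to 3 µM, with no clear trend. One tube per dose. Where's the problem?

Most likely the problem is assay noise. With one tube per dose, differences in gradients, loading and baselines could explain 15 to 45%, so you may be looking at a constant effect of about 30%. Before spinning again, blot any leftover lysates for ZNF598 and ubiquitinated eS10, which should separate these possibilities:

1. The readout is too noisy. If ZNF598 falls smoothly with dose while inhibition jumps around, blame the gradients. Reanalyse the traces blind with one baseline rule, and check whether the scores track bucket, run or total area. Next time, match confluence, anisomycin timing and A260 loading, and pour the gradients as one batch.

2. You are already on the plateau. If ZNF598 is gone at 10 nM, extend the series down to about 10 pM. Recovery of the protein at the top doses would suggest a hook effect. Even complete loss can read as partial inhibition if your score includes halfmers, which anisomycin still produces in human cells lacking ZNF598. Leave them out and score the anisomycin-induced fall in polysomes and rise in 60S and 80S, each as a fraction of total ribosomal area. ZNF598 loss should blunt all three, though check that acute degradation matches the knockout in your line.

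3. Degradation is weak or inconsistent. If ZNF598 persists or varies erratically, make fresh dilutions at constant DMSO, check for precipitate, and compare 4, 8 and 24 hours of pretreatment. If nothing degrades it, confirm that your cells express the recruited E3 ligase.

For the next attempt, I would get the dose-response from blots, using eight to ten concentrations in half-log steps and three independent experiments. Include N-ethylmaleimide at 10 to 20 mM in the lysis buffer to preserve the ubiquitination. Then run gradients on just vehicle, a half-degrading dose and a fully degrading dose, each with and without anisomycin in one rotor, on three separate days. Set each day's vehicle response as 0% inhibition, and use a matched knockout pair in a second spin to define 100%.

First, though, spend one spin on three tubes each of a single parental lysate and a single knockout lysate, both treated with anisomycin. That gives you your technical scatter and maximum effect. If the groups overlap in polysomes, 60S and 80S, take potency from eS10 ubiquitination and use a flow cytometry poly(A) stalling reporter as the functional readout.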